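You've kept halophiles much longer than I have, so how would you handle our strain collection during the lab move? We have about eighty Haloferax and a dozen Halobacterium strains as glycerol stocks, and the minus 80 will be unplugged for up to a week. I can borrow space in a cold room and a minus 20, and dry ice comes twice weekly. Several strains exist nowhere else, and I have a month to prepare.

I'd make fresh duplicate stocks now and lodge them in another building's minus 80, since 92 vials need only one or two boxes. Start with the unique strains and the slower Halobacterium, and check that the duplicates revive.

Keep the originals buried in dry ice in a good chest, allowing roughly 5 kg daily plus a reserve, and check it every day. Keep it vented, in a ventilated room, and never in the cold room, where carbon dioxide can accumulate dangerously. I'd skip the minus 20, where survival is less dependable.

As further insurance, grow the irreplaceable strains on slants or plates, with selection where needed. Sealed against drying, both genera keep for weeks at room temperature. Return the originals once the freezer has held temperature for a day.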